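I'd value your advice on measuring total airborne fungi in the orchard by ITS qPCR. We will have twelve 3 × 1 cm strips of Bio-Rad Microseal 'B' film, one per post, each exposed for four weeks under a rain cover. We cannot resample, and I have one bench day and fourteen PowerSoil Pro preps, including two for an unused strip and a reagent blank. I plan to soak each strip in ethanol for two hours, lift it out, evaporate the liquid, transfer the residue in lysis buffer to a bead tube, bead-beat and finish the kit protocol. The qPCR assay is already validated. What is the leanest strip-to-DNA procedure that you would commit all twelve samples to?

It helps to follow a spore from the orchard to the tube. It lands on a pressure-sensitive adhesive and may sit there for four weeks, settling into the glue through warm days. Your plan then requires ethanol to release it, because anything still attached is thrown away with the strip. Ethanol may swell or soften such an adhesive without dissolving it, so I would not assume that a soak frees the catch. Recovery could also vary with spore type, dust and weathering.

Would you notice that loss? The unused strip and reagent blank reveal contamination, but neither carries a known catch. The validated qPCR measures only the DNA that reaches it. All twelve samples could therefore give believable but low numbers beside perfectly clean controls. Ethanol itself does little harm to DNA, and evaporation mainly costs time, so discarding the film is the step that matters.

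Putting the film in the bead tube removes that step, though it raises its own questions. Three square centimetres of thin film will fit, and small pieces added separately leave the beads room to move. Glue may catch some beads, but wetting each piece in buffer limits clumping, and the spores stay exposed to lysis. Adhesive carryover is a smaller worry, since the kit spins out debris, removes inhibitors and washes the DNA on silica. Your fourteen preps cover this exactly, comfortably within a day.

Skip the ethanol. Using tools decontaminated between strips, cut each strip into about six pieces and submerge them individually in one PowerBead Pro tube containing CD1. Bead-beat with the film inside, centrifuge, and finish the kit protocol on the supernatant, treating both blanks identically. I am fairly confident this is safer than soaking, which risks discarding spores, although absolute recovery will remain unmeasured.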